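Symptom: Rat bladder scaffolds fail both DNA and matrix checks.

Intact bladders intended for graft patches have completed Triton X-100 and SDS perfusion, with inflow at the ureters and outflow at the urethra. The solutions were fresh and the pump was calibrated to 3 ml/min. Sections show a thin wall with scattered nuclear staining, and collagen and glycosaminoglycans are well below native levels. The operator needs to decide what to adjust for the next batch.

A quick reading blames too little detergent for the DNA, or too much for the matrix loss. Both miss that a bladder which fills during perfusion can develop the two faults together. Prolonging SDS in that state may halve the remaining glycosaminoglycans while removing little more DNA.

Likely cause: The urethra drains too slowly. Wall stretch and DNA redeposition are plausible but unverified mechanisms.

Remedy:

1. Start with a new bladder and excise the apex to form the outlet. This is the essential correction, and should cut residual DNA by half or more while sparing matrix.
2. Perfuse through both ureters at the same rate. Clear or extend the cut if liquid collects.
3. Only once drainage is free, find the shortest SDS exposure that removes nuclei, starting from 2 hours at 1%. Substituting Triton for part of that time tends to leave more DNA without protecting matrix.

Verification: Repeat the staining and assays beside native tissue. Consider nuclease if DNA exceeds 50 ng/mg dry weight. Other flow rates and larger bladders need their own validation.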